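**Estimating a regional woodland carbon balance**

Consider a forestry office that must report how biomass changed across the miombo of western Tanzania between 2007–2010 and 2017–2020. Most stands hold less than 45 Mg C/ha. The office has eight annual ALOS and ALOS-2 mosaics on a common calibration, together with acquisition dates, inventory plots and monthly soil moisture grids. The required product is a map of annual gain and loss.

Subtracting mosaics exposes stripes where satellite paths were imaged under different conditions. Moisture regression may not remove them, probably partly because the supplier has already altered path brightness.

Instead, calculate annual percentage change in linear power for all 16 early–late pairings. Within windows several paths wide, reject path combinations whose change quartiles, or share of woodland above the all-pair median, lie outside the local 10th–90th percentiles. Form each period's composite as Σ(w × backscatter) / Σw, where w counts that year's retained pairings at the pixel. Only then convert to biomass and subtract. Bias common to an entire period remains.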